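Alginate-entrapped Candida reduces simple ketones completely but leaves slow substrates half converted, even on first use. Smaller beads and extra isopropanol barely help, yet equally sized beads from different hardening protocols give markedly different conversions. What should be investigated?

Investigate the hardening bath, starting with its metal ion. With Candida parapsilosis, fresh zinc beads can take slow ketones much further than calcium beads, possibly because its reductase needs zinc, while nickel and copper suppress activity. Harsh curing can also lower reducing capacity, which easy ketones conceal because they still finish. The weak responses to bead size and isopropanol argue against diffusion or cosubstrate supply as the main limit.

1. Since your strain may differ, cure matched beads in chilled 2% w/v zinc chloride or calcium chloride for 12 hours and wash with Tris. Compare initial rates, final conversion and enantiomeric excess with a slow ketone. Zinc beads lose activity faster on reuse, so they best suit single runs.
2. For calcium beads, compare 50, 100 and 300 mM calcium chloride, curing for 30 minutes or your usual time, and keep the mildest cure that gives usable beads.
3. Expose free cells to the same baths, with a metal-free control, then wash and assay. Losses that follow the metal implicate the salt. Losses that follow time alone suggest starvation or unsuitable pH, so cure briefly in cold buffer. Omit any barium or glutaraldehyde in a separate comparison.
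4. Add about 0.5 mM NAD or NADP to stalled reactions. Recovery suggests that damaged cells have leaked cofactor, so supplement it and shorten the washes.
5. If free cells tolerate the baths, crush some poor beads. A higher rate points back to the gel, so reduce the alginate or omit any coating.

Extract the beads as well as the liquid, since retained ketone or alcohol can distort conversion. If gentle curing leaves calcium beads fragile, include 5 to 10 mM calcium chloride in the reaction, or use free cells for the slowest substrates.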